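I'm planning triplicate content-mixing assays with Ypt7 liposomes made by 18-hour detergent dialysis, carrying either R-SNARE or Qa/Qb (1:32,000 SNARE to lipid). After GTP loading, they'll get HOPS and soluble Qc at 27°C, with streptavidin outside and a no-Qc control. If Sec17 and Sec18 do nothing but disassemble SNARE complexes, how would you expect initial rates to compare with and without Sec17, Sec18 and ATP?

I start by asking what there would be to disassemble. The R-SNARE and Qa/Qb are reconstituted separately, and Qc arrives only at the assay, so the liposomes should contain no complete cis complexes. HOPS can assemble trans complexes directly from these components.

The long dialysis does give Qa and Qb time to form off-pathway bundles, which Sec17 and Sec18 might rescue. To double the rate, though, something like half the usable SNAREs might have to be trapped in a form Sec18 recognizes, or somewhat fewer if fusion is cooperative. At 1:32,000, I estimate only two or three copies of each SNARE on a 100 nm liposome, some facing inward. They are dilute in detergent too, and a simple Qa/Qb pair is not a stable four-helix bundle. I can't exclude some trapping, but I doubt it would dominate.

ATP also binds magnesium, so I would supply it as MgATP and match the protein storage buffers, which should leave little effect on the membranes or GTP-loaded Ypt7. External streptavidin blocks signal from leaked probe in both arms, and the no-Qc reaction shows the remaining background.

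Finally, fusion itself produces cis complexes. Recycling those could matter with so few SNAREs, but it supports later rounds and contributes little to the earliest slope.

I would therefore expect initial rates to be about the same with Sec17, Sec18 and ATP, or somewhat lower if they dismantle productive intermediates, although the final extent could be higher. Strong initial stimulation would point beyond disassembly, especially if it persisted with ATPγS, which would also exclude the rescue of trapped complexes.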